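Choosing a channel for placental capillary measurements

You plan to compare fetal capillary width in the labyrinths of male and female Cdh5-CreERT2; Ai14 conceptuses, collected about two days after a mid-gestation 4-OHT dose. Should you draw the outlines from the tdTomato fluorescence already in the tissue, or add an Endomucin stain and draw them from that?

Use Endomucin. In E12.5 placentas pulsed at E10.5, tdTomato also marks sinusoidal giant cells and syncytiotrophoblast layer I, so red outlines mix maternal blood spaces into your capillary widths. To check your own schedule, co-stain pulsed Cre-positive and Cre-negative sections for tdTomato, Endomucin (goat, 1:200) and MCT1 (1:200). Cre-dependent signal in MCT1-positive, Endomucin-negative cells is labeled trophoblast. MCT4 alone misses it, because layer II is unlabeled. Unless endothelium proves well labeled and MCT1-positive cells unlabeled, measure only Endomucin-lined profiles and score the reporter within them.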